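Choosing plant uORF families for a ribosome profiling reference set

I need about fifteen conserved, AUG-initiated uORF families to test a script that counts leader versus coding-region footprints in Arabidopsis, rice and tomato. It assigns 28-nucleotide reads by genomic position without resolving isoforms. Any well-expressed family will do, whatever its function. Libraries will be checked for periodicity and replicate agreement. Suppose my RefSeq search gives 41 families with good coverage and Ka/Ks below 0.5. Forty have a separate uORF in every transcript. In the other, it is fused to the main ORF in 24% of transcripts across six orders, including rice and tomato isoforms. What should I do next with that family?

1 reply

It depends on what that fusion would do to your counts. Where the uORF is joined in frame to the main ORF, the same genomic positions are leader in one isoform and coding sequence in another. A 28-nucleotide footprint within the shared stretch cannot tell you which transcript it came from, so your script has no unambiguous right answer there. Periodicity and replicate agreement would not settle it, because both kinds of translation can be periodic and reproducible.

Could the fusion just be an annotation error? Possibly, although its appearance across six orders makes a stray gene model unlikely, and it may reflect conserved alternative splicing. Nor does 24% of annotated transcripts mean 24% of the molecules in your samples. The fused form might be rare or dominant. Since it occurs in rice and tomato, an apparent species difference in leader occupancy could really be a difference in isoform use. Sorting that out would be worthwhile if you needed this family, but you have forty alternatives for fifteen places.

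Would leaving it out bias the set? It would matter for a survey of uORF evolution, or for testing software that claims to resolve isoforms. Your aim is to check positional counting, and you have said that function is irrelevant. Choosing loci with clear boundaries suits that purpose.

I also see no reason for this exception to cast doubt on the others. A low Ka/Ks in the fused family could partly reflect selection on an extension of the main protein, but the other forty have separate uORFs in every transcript retrieved. Unannotated isoforms are always possible, yet nothing here suggests enough of them to justify another screen.

Drop that family, note that it was excluded for ambiguous leader and coding assignment, and take about fifteen of the remaining forty that are well expressed in all three species. I am very sure that investigating the fusion would add nothing you need for this test.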